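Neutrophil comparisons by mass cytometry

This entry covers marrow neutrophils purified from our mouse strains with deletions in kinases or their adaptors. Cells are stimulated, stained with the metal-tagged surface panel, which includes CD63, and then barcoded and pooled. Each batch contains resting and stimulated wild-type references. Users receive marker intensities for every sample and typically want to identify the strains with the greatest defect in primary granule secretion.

Surface CD63 accumulates as primary granules and other vesicles fuse with the plasma membrane.

1. Save supernatants before staining and assay myeloperoxidase. Some signaling defects abolish its release yet spare roughly half the CD63. Evidence is limited, so compare both for each strain.
2. Include resting cells from every genotype, because deletions can lower baseline CD63.
3. Calculate percent inhibition as 100 × (1 − mutant response / wild-type response), where response means stimulated minus own baseline.
4. Rank on myeloperoxidase from viable samples across at least three experiments, because CD63 understates defects unevenly.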